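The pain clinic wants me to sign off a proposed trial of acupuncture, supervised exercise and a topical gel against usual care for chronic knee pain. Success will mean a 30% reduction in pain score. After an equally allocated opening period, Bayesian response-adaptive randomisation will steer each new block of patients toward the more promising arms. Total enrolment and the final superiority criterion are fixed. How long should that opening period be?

No arm formally closes here, but one could be starved of patients and still be judged at the end. That reminds me of expected-loss dropping, which pushes up familywise type I error in a simulated three-arm Bayesian design without any change in total or final criterion. Adaptive randomisation may or may not do likewise, which is reason enough to distrust an error rate borrowed from equal allocation.

I will begin by verifying that equal allocation at full size keeps false positives under 5% and power over 80%. Then I will code the real allocation algorithm, give all four arms the same success probability, and record how often any treatment wins across at least 5,000 runs.

A rate under 5% lets the shortest proposed opening period stay. If it misses, lengthening that period one block at a time within the same total is worth trying, with a rerun each time to show whether it helps here. I will sign off only a version that meets both error and power targets on fresh simulations.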